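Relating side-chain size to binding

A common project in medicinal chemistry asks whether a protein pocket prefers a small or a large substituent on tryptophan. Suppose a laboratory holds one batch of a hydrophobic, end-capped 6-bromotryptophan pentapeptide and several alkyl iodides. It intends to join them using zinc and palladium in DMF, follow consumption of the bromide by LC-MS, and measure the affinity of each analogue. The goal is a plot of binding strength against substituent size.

The plot depends on obtaining enough of each pure analogue, and that depends heavily on the coupling solvent. Hydrophobic peptides that dissolve badly in DMF often react incompletely and lose their bromine without gaining an alkyl group. Consumption of bromide counts this loss as success. If the resulting plain tryptophan peptide contaminates the samples, different analogues may appear misleadingly alike in the assay.

The solvent should therefore be settled before the batch is divided. DMSO improves dissolution and is compatible with the chemistry, although DMF-rich mixtures serve better than DMSO alone. Test dissolution in 3:2 DMF/DMSO at the working concentration and, where material allows, compare small couplings at 3:2 and 3:1. These ratios are thinly supported starting points. Methionine peptides may mostly debrominate in either pure solvent, and longer or uncapped peptides need their own trials.

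Each analogue is then prepared as follows.

1. Treat zinc dust with 2% aqueous HCl for about four minutes, and wash it promptly with water, ethanol, acetone and dry ether. Vacuum-dry it for one hour at 100 °C, hold it under argon, and redry it for 30 minutes on the day.
2. Sparge a solution of peptide in the anhydrous solvent mixture with argon for 30 minutes.
3. To 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2 under argon, add solvent, four equivalents of iodide and then the peptide.
4. Purge for five minutes and stir the sealed vial briskly at 40 °C for 24–48 hours.
5. Quantify product, bromide and debrominated material (78 Da below the bromine-79 substrate) by LC-MS at 220 nm. A result well short of 80–90% product, or above 10% debromination, should prompt a review of solubility and dryness.
6. Cool, centrifuge and purify by reversed-phase HPLC. Verify purity by NMR, because co-eluting impurities can escape LC-MS and inflate the weighed amount.

Only these verified samples should supply points for the binding plot.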